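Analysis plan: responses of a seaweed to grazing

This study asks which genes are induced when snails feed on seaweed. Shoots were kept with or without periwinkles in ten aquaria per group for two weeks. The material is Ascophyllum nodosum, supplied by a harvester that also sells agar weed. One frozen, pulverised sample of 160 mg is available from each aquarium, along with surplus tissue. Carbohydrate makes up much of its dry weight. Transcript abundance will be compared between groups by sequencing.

The detail that matters for sample preparation is the genus: Ascophyllum is a brown alga, rich in both phlorotannins and alginate. Such phenolics and viscous polymers are thought to explain the poor recovery of brown algal RNA on silica columns.

High carbohydrate content would have been insufficient grounds for selecting CTAB. Had the material been an agar-producing red, that selection would probably have left us with a quarter or less of the RNA obtainable by brief guanidine lysis and column purification, and with poorer integrity. That concern does not apply to this species, and we will follow established practice.

All twenty samples will undergo CTAB lysis, chloroform extraction without phenol, lithium chloride precipitation and DNase digestion. Because recovery may vary with the condition of the shoots, surplus tissue will first be ground as one batch and extracted in triplicate. The acceptance criteria are sufficient RNA for library preparation and a 28S/18S ratio no lower than 1.0. Grazed and ungrazed groups will then be compared with the aquarium as the unit of replication.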